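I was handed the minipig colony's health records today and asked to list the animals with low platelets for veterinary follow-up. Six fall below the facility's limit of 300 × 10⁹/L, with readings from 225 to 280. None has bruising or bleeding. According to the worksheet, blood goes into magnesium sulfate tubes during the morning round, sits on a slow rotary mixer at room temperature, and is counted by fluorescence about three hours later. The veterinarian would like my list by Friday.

My first instinct is to trust these counts because magnesium sulfate keeps platelets stable. But that applies to a tube standing still. In human blood, three hours of gentle rotation causes enough clumping to lose about a third of the fluorescence count. Citrate would be no escape, since rotation roughly doubles its loss to around 30%. EDTA counts hardly change.

I will start by confirming the tube, waiting time, mixer speed and channel for each animal. With magnesium sulfate, I would expect losses near a tenth after one hour and a fifth after two. For a three-hour impedance reading, I would use about a quarter. The 1.1 dilution factor belongs to citrate, so I won't apply it.

Next I will calculate fresh count = measured count / (1 − fractional loss). Losing a third would put these six at roughly 340–420, all above the limit. I am borrowing a human figure with a narrow basis, though, and pig platelets may behave differently. It justifies a redraw but cannot clear an animal. My list will show the measured values, with the estimates marked as provisional.

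Then I will request fresh EDTA samples and count them promptly. I will look at films too, including groups of two to four platelets, which a five-platelet rule would ignore. Any animal that clumps in EDTA gets a magnesium sulfate tube kept upright, inverted only at collection and just before counting.

Finally, I need to learn what our mixer does to pig blood. I will hold paired tubes rotating and still, and count them in duplicate at 0, 15, 60, 120 and 180 minutes. Each change is 100 × (later − baseline) / baseline. A delay is acceptable only if the confidence interval for the typical change stays inside ±4.5%, judged at the times I actually measure.

For Friday, these six are awaiting confirmation, and tomorrow's tubes go in a rack.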